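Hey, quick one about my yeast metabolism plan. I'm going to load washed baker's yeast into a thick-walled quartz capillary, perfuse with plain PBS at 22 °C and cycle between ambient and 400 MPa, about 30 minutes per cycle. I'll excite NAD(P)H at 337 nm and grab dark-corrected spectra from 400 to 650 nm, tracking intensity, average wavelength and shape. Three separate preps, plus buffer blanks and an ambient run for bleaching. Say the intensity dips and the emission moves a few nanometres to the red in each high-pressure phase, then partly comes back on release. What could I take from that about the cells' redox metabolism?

Very little, unfortunately, because pressure can give you that pattern with no change in redox state.

A dip looks like NAD(P)H oxidation, but brightness also depends on binding. Protein-bound NADH is typically several times brighter than free NADH and emits roughly 10–20 nm further to the blue. At 400 MPa, many enzymes dissociate or partly unfold and release their cofactors. That alone would dim and redden the signal, with partial recovery as some proteins refold. Neither buffer blanks nor the bleaching run would reveal it.

That pressure also kills most baker's yeast within minutes and lowers phosphate buffer pH by roughly a unit or more, so later cycles would probably be reporting on dead or badly damaged cells.

I'd run free NADH, NADH with a dehydrogenase, and cells held reduced with cyanide through the same cycle, and plate untreated cells before and after pressurizing. For metabolism, drop to about 100 MPa or less in HEPES, and test whether the responses to glucose and cyanide change under pressure.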